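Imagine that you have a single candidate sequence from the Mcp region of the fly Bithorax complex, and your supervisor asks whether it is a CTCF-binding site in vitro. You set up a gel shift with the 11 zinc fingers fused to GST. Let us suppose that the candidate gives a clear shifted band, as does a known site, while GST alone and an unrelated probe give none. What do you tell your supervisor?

A hasty verdict of "inconclusive, because we only used the fingers" would throw away a perfectly good answer. You can see where the worry comes from. At some Bithorax complex sites, the fingers of Drosophila CTCF give no shift, although the same mass of full-length fusion binds. That is why we screen with the whole protein, and why an empty lane with the fingers has to be followed up.

But think about the direction of that error. It makes you overlook a site. Your candidate has produced a band, so it has plainly not been overlooked, and you can read this gel in the ordinary way.

First, look at the known site. It shifts, so the protein, the buffer and the gel are capable of showing you a complex.

Second, look at the candidate with GST alone. The probe runs free, so the tag does not account for your band.

Third, look at the unrelated probe with the fusion. That runs free as well, so the preparation isn't simply sticking to any DNA you offer it.

Fourth, compare the candidate's lane with those controls. You have a slower band that depends both on the CTCF portion of the fusion and on which DNA is present. That is the evidence you set out to get.

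Finally, write down what you tested, including the construct, the amount of protein and the binding conditions. Had your supervisor asked whether CTCF sits there in a living fly, you would now be planning chromatin immunoprecipitation. The question was about binding in vitro, though, and you have answered it.

So there is no need to spend next week purifying another protein for this probe. Tell your supervisor that the CTCF zinc fingers bind the candidate, and score it as bound in vitro.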